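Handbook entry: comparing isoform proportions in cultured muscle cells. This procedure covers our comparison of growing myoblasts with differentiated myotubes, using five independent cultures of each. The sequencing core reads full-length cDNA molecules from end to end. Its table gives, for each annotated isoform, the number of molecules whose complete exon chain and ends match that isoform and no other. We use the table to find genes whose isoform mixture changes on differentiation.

1. **Use the core's counts as delivered.** Each counted molecule belongs to exactly one isoform, so there is no assignment uncertainty to remove. That uncertainty arises when short reads fit several isoforms and software apportions them. In that case, dividing each transcript's counts by its resampling overdispersion helps edgeR, limma and DEXSeq, although it barely helps DRIMSeq and harms satuRn's rankings. Here all of them would take undivided counts.

2. **Load edgeR 4.6 and limma 3.64 or later.** These provide the rewritten diffSplice, which should be used in place of diffSpliceDGE. We prefer it because satuRn tends to detect little with three to five replicates.

3. **Build a DGEList with a gene identifier for every isoform.** The test must know which isoforms to compare.

4. **Apply filterByExpr, then normLibSizes.** These remove isoforms too sparse to test and adjust for library composition. Extra discoveries gained by relaxing the filter tend to be less reliable.

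5. **Fit glmQLFit with differentiation state in the design.** This models the variation between cultures, which remains however cleanly reads are assigned.

6. **Run diffSplice with the gene identifiers and the differentiation coefficient.** It compares each isoform's log-fold-change with those of the gene's other isoforms, separating altered usage from altered overall expression.

7. **Rank with topSplice.** Use t-tests for individual isoforms. For genes, Simes P-values favor one outstanding isoform, whereas F-tests favor changes in several.

8. **Inspect the diagnostics before reporting.** The preference among packages comes from short-read simulations, and laboratories have had mixed results, so confirm that the model suits these cultures. The biological coefficient of variation should follow a smooth trend with abundance, and histograms of t-test and F-test P-values should be flat except for a peak near zero.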